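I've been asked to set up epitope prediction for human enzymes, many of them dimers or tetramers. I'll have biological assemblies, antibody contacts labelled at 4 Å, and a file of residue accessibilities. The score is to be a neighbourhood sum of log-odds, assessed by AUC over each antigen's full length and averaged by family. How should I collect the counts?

Subunit interfaces could masquerade as open surface, but working on assemblies takes care of that. What I need to settle is whether to control for a variable that itself predicts the label. Doing so helps when explaining an effect, but in prediction it can throw away the strongest clue.

Burial is that variable here. With accessibilities to hand, I could easily count only exposed residues, and so erase much of the surface-versus-core composition that a full-length AUC rewards. I'd deliver a poorer ranking. Nor could I count on an exposure term to rescue it, since the usual measures don't make up the whole deficit.

So the buried residues stay in my background counts. Within homology-separated training folds, I'll tally contacts against all non-contacts, down-weight redundant sequences, add pseudocounts and take log frequency ratios. I'll begin with a distance-weighted sum out to 22 Å. The accessibility file comes in only afterwards, as a separately tuned addition to that sum.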